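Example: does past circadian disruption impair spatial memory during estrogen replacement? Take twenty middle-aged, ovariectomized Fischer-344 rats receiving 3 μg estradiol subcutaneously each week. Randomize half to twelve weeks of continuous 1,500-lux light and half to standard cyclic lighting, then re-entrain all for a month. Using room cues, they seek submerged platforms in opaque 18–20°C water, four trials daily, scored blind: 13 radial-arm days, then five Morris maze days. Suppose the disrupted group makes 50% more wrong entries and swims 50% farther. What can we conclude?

I first ask what the light does besides disturbing the clock. Fischer-344 rats are albino, with no pigment to shield their retinas, and even a few hundred lux can damage their photoreceptors when continuous. Twelve weeks at 1,500 lux should destroy most of them. A month of cyclic lighting can restore rhythms, but photoreceptors do not regrow. Both mazes depend on seeing distant cues, so poor vision could easily produce both 50% deficits, and their agreement gives me no reassurance.

I also wonder about the cold water, which can chill and slow rats. However, both groups share it, as they do the opacifier and injections, and errors and distance are fairly insensitive to speed. Chilling would mostly amplify a deficit in rats already swimming longer.

I would conclude that constant light impaired maze performance, most likely through retinal degeneration, leaving any memory effect unknown. I would check visible-platform performance, electroretinograms and outer nuclear layer thickness, remembering that finding a nearby flag does not prove a rat can see room cues. To test memory, I would disrupt rhythms with repeated phase shifts under modest lighting, preferably in pigmented rats, and confirm that vision is intact.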